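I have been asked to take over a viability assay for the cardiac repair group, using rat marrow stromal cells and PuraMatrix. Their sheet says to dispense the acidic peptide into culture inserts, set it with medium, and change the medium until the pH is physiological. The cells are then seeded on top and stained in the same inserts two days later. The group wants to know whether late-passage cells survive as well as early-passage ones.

Does raising the pH first matter here? It causes trouble when NaOH is stirred into the peptide before mixing in cells to coat a heart. The gel clumps and more cells die, while sonicating the clumps leaves a coat that will not stay on. My gel, however, assembles undisturbed in the insert where it will remain, and the cells land on its finished surface. They are never mixed with clumps, and nothing gets transferred. I will equilibrate with medium as written, seed both passages equally, and compare their dead-cell fractions.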